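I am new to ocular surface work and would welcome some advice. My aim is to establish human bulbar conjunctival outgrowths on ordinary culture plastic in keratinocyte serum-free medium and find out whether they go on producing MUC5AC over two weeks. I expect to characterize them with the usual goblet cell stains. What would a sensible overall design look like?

Build the design around a Western blot. In the system you describe, MUC5AC staining and mucin release both outlast the near-total loss of full-size MUC5AC from lysates. By day 14 the transcript is undetectable too, so stains alone would give you false reassurance.

First, split every specimen, using one part for explants and the other for fresh dispase-isolated reference cells.

Second, collect outgrowths at one and two weeks. Resolve reduced lysates beside their own reference on 3–8% Tris-acetate, with 12 µg protein in each lane. Your main result is the MUC5AC smear around 500 kDa, per microgram, relative to fresh cells. Smaller MUC5AC bands, MUC2 and MUC6 are poor stand-ins because they don't dependably follow their transcripts down.

Third, follow MUC5AC mRNA across the same samples by RT-qPCR, with CYC1, ATP5B, RPL13A and TOP1 as reference genes.

The mismatch may reflect goblet cells losing their specialization or being outnumbered by squamous cells, but the design serves in both cases. Use your stains to show location and shape, and let the blot answer the production question.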